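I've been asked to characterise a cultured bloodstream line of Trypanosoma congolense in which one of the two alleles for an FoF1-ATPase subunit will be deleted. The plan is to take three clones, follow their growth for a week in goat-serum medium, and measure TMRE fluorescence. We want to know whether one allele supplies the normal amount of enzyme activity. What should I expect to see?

Both measurements lie downstream of the thing I care about, and I don't know that halving it would move either. If an output is full at low activity, everything above that level looks the same. Platelets come to mind: with their myosin motors mildly inhibited, they pull much less but keep their shape, probably because shape asks so little of myosin.

My counterparts to shape are growth and dye uptake. In T. brucei, both can withstand losing over 90% of a subunit. I can only suspect the same reserve in this species, but I expect normal-looking clones, and I could wrongly report that one allele gives full activity.

I'll try restricting substrate with carboxyatractyloside, the ADP/ATP carrier inhibitor. Oligomycin would have been my instinct, but severely depleted T. brucei are only about twice as sensitive to it, whereas carrier blockade can give upwards of tenfold. That evidence is thin, and my defect may be much milder. So I'll first pilot both drugs on a strong, viable T. congolense knockdown, with ten threefold doses, taking carboxyatractyloside into the millimolar range. If it separates well, I'll compare resazurin EC50s for clones and parent, then check even a negative result by ATP-driven polarisation in permeabilised cells.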